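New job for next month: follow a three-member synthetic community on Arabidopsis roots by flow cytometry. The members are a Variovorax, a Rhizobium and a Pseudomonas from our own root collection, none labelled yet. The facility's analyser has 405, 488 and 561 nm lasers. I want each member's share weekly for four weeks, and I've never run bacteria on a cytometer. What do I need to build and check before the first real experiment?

I'd give each member one constitutive chromosomal label: mTagBFP2 (405 nm), sfGFP (488 nm) and mScarlet-I (561 nm).

1. Test antibiotic sensitivities and start tagging now, as it could take all month. Try mini-Tn7, with stabilised plasmids as the fallback.
2. Compare growth and colonisation with each parent, and check label retention. Some wild Rhizobium isolates lose even par-stabilised plasmids, understating their share. Grow any plasmid-labelled member alone without antibiotic, for about 20 generations and on roots for four weeks, then score 100 colonies from plain plates for fluorescence.
3. With the facility, set a side-scatter threshold, log scales and slow flow, using about 10⁶ cells per ml in filtered buffer.
4. Run buffer, unlabelled cells, single colours and uninoculated root extract to set gates and compensation. Blue is likeliest to be dim.
5. Detach cells by vortexing and gentle bath sonication, filter at 40 µm and add counting beads.
6. Check known mixtures and root-grown cells against nonselective plating, since starved cells fade.

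Harvesting is destructive, so allow six or more plants per week.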